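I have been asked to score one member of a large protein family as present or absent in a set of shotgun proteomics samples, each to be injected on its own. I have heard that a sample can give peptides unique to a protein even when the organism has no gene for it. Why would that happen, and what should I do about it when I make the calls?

Nobody has pinned down the cause. The effect itself is real: for one snake venom metalloproteinase at least, samples without the gene give peptides spanning nearly half the scorable sequence of its metalloproteinase domain. They might be carryover or misassigned spectra from relatives, or might really be made from a gene fragment or an unannotated relative. Whichever it is, two peptides cannot assure me of an intact protein.

Some knockouts in other families come up clean, so I need to test mine. I'll inject a strong positive, wash as usual, then inject a known negative containing the relatives. Everything gets identical search settings, with match-between-runs off.

A clean negative may let me keep ordinary peptide rules. Otherwise, I'll exclude shared and never-detected stretches and compare coverage of the remainder, along with abundance of the same peptides, against that negative. Scattered, faint peptides will mean probable absence, though very low expression would look the same. An abundant relative expected in every sample will expose bad runs.

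I'll call presence only well above background, and check representative and borderline samples by DNA.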